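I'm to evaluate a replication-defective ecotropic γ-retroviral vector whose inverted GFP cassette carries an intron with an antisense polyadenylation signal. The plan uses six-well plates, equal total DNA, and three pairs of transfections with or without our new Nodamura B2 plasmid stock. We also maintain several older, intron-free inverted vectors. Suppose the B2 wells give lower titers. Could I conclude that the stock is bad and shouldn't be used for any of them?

I'd be testing a rescue in something that is already protected. With no damage to undo, even a perfectly good rescuing agent can show only its drawbacks, so the result says little about its worth where damage exists.

The damage in question comes from double-stranded RNA. My older vectors make it, and B2 recovers part of their titer. This one terminates the antisense transcript early and should make very little. General reasoning only tells me to expect no gain, but for this vector type there is a further fact: functional B2 lowers titer. Interference with genome packaging is one possible explanation. A drop is therefore just what a good stock could produce, and discarding it would deprive the older vectors of something useful.

I could conclude only that B2 doesn't belong with the intron construct. I'll write two recipes, leaving it out whenever the intron is present. To assess the stock, I'll run three pairs with an intron-free inverted vector, B2 against empty plasmid, where it should raise titer. If the intron vector is weak even without B2, I'll check its map for rival splice sites around the packaging signal.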